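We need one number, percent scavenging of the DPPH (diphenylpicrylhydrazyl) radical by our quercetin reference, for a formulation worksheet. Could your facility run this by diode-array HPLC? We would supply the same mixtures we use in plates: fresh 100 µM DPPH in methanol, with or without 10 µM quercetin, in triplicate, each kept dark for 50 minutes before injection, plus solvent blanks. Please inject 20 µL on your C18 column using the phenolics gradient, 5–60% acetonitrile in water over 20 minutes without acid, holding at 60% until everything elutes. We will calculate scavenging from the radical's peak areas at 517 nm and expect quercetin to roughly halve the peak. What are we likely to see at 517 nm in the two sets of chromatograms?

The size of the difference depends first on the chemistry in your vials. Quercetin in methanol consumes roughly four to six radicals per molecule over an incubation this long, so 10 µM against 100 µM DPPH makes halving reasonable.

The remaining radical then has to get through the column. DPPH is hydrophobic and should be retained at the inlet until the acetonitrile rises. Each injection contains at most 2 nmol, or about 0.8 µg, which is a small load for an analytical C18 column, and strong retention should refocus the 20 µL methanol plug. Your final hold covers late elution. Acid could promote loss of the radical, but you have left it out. That leaves the water. In a plate, DPPH stays in methanol until it is read, whereas here a tiny quantity of a reactive compound meets many millilitres of largely aqueous eluent. Dividing by the control corrects for losses only if both injections lose the same fraction and enough remains to measure.

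How much survives has been measured in only limited experiments, and it cannot be calculated from your conditions. Gradients that begin this rich in water tend to turn the radical into reduced DPPH even without acid. Samples below a few tenths of a millimolar can lose the whole peak, and sometimes even 1 mM does. Those limits are not well established across columns, but your 100 µM lies below them.

You are therefore likely to see a nearly flat trace at 517 nm in both sets, since the yellow reduced form absorbs little there. An absent peak in the quercetin samples would not mean complete scavenging, and you would have no usable control area to divide by. Please send a DPPH-only sample first, as one injection will show the problem. For the worksheet, I would run your mixtures isocratically in an organic-rich eluent, which preserves much more radical, after confirming that 50 µM DPPH gives half the area of 100 µM.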